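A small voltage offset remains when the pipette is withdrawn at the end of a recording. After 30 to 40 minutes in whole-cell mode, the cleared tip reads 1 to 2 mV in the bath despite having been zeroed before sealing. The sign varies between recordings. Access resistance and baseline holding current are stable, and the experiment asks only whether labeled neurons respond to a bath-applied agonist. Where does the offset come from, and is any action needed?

This is ordinary electrode drift, and no action is needed. An offset of 1 to 2 mV after 30 to 40 minutes is well within the limit of about 5 mV that many laboratories use.

Most of it comes from small changes in the potentials of the silver/silver chloride pipette wire and bath reference, which are sensitive to temperature, local chloride and the state of their coating. Residue at the tip can contribute a little. The varying sign fits random drift, and it is separate from the liquid junction potential, which has a consistent sign for a given pair of solutions.

An error this small barely changes the driving force under usual recording conditions and will not determine whether a neuron is scored as responding, particularly with stable access resistance and holding current. Keep the recordings without correction, continue zeroing before each seal, and note the final reading with each cell. If offsets begin to exceed about 5 mV or grow steadily in one direction, rechloride the wire in bleach for 15 to 20 minutes, rinse it well, and clean or replace the reference pellet.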